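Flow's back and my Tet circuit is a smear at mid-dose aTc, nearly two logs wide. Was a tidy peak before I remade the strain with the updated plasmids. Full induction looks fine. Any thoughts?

I'd first suspect that the new plasmids changed the balance between TetR and its operators, through a different origin, tetR promoter or number of sites. That can steepen the response, so ordinary differences between cells become huge at mid-dose, while saturating aTc hides them. Check especially whether tetR used to repress itself, since losing that feedback gives just this pattern. Restoring the old tetR cassette or origin is the fix.

Next is variable copy number or loss of the TetR plasmid, particularly if two origins are now incompatible. Cells short of TetR light up early and look normal at full induction. Use compatible origins and select for every plasmid. A mixed starting culture could also do it, and restreaking cures that.

Get whole-plasmid sequences, then run three fresh colonies beside the old strain at zero and about eight aTc doses. Induce in early log phase for four to five hours with fresh aTc, kept dark, and gate on singlets of similar size. A steeper curve, broad only around its midpoint, points to TetR balance or feedback. Bright cells without aTc suggest plasmid loss, and tidy fresh colonies mean a mixed stock. If the old strain smears too, look at the aTc and timing.

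If it's still unclear, swap the old plasmids back one at a time. For reliably uniform intermediate expression, use autoregulated TetR with a low-copy or integrated reporter.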